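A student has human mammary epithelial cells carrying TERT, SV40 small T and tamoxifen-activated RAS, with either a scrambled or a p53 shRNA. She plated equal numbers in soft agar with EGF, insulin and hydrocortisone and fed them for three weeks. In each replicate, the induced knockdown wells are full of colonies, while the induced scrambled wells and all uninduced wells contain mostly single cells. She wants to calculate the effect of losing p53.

Start from how a colony arises. Of N cells plated, let a fraction f be able to form colonies when p53 is depleted. Let intact p53 stop a fraction s of those. The expected counts are K = Nf for knockdown and C = Nf(1 − s) for control. Dividing gives s = 1 − C/K.

The value of s depends on the medium. Continuous EGF, insulin and hydrocortisone can let p53-intact cells grow, perhaps by removing the stress that engages p53. Then s approaches zero, C approaches K, and knockdown appears to do nothing. That situation calls for omitting all three supplements for the first three days in agar, with RAS induced, and then restoring them.

Here, however, the induced controls remained mostly single cells. C is far below K, so s is already near one in complete medium, and withdrawal is unnecessary.

She should keep her protocol, count with one size threshold, and report C/N and K/N with their variation across biological replicates. The ordinary reading holds: p53 knockdown promotes RAS-driven colony formation in these cells.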